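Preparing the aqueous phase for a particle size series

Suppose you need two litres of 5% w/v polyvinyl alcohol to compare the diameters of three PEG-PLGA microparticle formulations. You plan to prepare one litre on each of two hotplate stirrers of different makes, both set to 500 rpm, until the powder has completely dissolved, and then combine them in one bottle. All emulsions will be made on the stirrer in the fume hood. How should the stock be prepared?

The usual approach is to use whichever stirrer is free. That can mislead during emulsification: with one pair of models, at least, equal rpm gives mean PEG-PLGA diameters about a third apart. Here the two hotplates only dissolve powder, and a single stirrer forms every droplet.

1. Heat and stir 50 g of polyvinyl alcohol in about 900 mL of water on each hotplate until dissolved, because leftover solids lower the concentration.
2. Cool and bring each to one litre, which corrects for evaporation.
3. Combine and mix so every batch gets identical stock, then proceed as planned.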